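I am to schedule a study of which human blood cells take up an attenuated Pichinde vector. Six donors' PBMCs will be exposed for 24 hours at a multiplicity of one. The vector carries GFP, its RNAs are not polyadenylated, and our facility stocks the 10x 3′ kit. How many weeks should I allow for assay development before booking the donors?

Any estimate rests on whether a method can collect something it wasn't designed for. A description of its intended target doesn't settle that, because capture can be less selective than advertised. Extra material then goes unnoticed if the software has no entry for it.

Here the missing tail tempts me to set aside weeks for custom primers, which could be wasted. With the 5′ kit, ordinary oligo-dT picks up Pichinde and LCMV vector RNA in roughly a third of monocytes after a day. It may prime internally, but the mechanism is unsettled, and our kit reads the other end of the molecule. I can only suspect that it will work too.

I'll therefore book one pilot first, with exposed and mock cells, the supplied primer and at least 30,000 reads per cell. I'll add NP, GP, L, Z and GFP to the human reference and check GFP by flow on an aliquot. If capture is useful, mocks should be blank and monocytes should stand well above lymphocytes and empty droplets. In that case I can book the donors straight away. If signal is poor despite clear fluorescence, I'll try the unmodified 5′ kit before allowing any time for primer design.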